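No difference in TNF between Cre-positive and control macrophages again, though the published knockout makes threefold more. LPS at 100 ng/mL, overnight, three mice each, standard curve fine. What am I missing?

My best bet is that 100 ng/mL overnight has pushed both genotypes to a plateau, hiding a difference in sensitivity or timing. Try 0, 0.1, 1, 10 and 100 ng/mL at 4 hours and overnight, alongside the paper's exact conditions.

- Check deletion by blotting those same cultures, since Cre-positive doesn't guarantee knockout. If much protein remains, confirm they're homozygous floxed, then try flox/null mice. For Casp8 with LysM-Cre, though, flox/null may kill progenitors and select undeleted cells, so try flox/flox marrow in 100 ng/mL recombinant M-CSF. That may not work everywhere, so blot again.
- Make sure your samples fall within the standard curve by running 1:5 and 1:25 dilutions. You can do this today on saved supernatants.
- Compare models, because a germline knockout, peritoneal cells or a different background may behave differently.

Three mice each should usually reveal a threefold effect. If deletion is good and the dose curves overlap, believe your result and ask the authors for marrow to compare directly.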